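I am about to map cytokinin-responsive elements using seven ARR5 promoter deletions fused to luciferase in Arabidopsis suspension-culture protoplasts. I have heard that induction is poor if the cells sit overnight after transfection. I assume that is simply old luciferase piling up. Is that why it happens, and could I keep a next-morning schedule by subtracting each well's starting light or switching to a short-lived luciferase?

The light in each well comes from enzyme made before treatment as well as enzyme made afterwards. After an overnight rest, the ARR5 reporter's basal light is higher and its induction is much weaker. That much is dependable, but your explanation is only a candidate. Old enzyme could obscure the response, yet a plasmid that became harder to induce would also fit. In that case, neither subtraction nor a short-lived luciferase would restore it.

What does work is reading from about six hours. Add 200 µM D-luciferin then, read every five minutes, apply 1 µM trans-zeatin or mock an hour later, and follow for ten hours. Score each deletion as treated area minus mock area.

The intact promoter responds only weakly by itself, so partial losses will be hard to resolve. Adding 0.5–2 µg of ARR2 plasmid per 3 µg of reporter increases its response around sevenfold or more. Deletions need not gain equally, and ARR2 can conceal inhibition, so keep parallel wells with empty vector in its place.

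Keep your present luciferase, transfect in the morning, and read all seven deletions beside the full-length promoter that afternoon.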